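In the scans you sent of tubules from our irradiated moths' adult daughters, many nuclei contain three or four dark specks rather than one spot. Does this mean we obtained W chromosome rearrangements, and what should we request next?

Possibly, but the scans alone do not establish it. Fragmented sex chromatin in daughters of irradiated moths is a recognised sign of W rearrangements, particularly translocations involving the Z or an autosome. This requires that the mothers were irradiated, since daughters inherit the W from them.

The specks could also be ordinary heterochromatin, fragmentation related to age or strain, or stain deposits. In some moths, such as Lobesia botrana and Grapholita molesta, the single body of young larvae can break into several in normal adults, so larvae are not suitable controls. A real rearrangement should give a similar pattern in most large nuclei of an affected female, though normal fragmentation may do the same. Deposits also occur outside nuclei and in other focal planes.

Please first request blind scoring of these daughters alongside untreated adult females and males of the same strain and age. Ask for the number and size of bodies in about 100 nuclei per moth, reported individually. Similar specks in the controls would mean that the pattern is not evidence of an induced change.

If the difference holds, request pachytene spreads from larval or pupal ovaries of the next generation, with the W identified by genomic in situ hybridisation or a W painting probe. These can show whether W material has joined another chromosome, even where the body normally fragments. If neither is available, ordinary stained spreads can reveal abnormal pairing.

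Meanwhile, cross any surviving daughters individually to untreated males and collect eggs before dissection. Keep the families separate, so that you can check inheritance and retain any useful lines.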